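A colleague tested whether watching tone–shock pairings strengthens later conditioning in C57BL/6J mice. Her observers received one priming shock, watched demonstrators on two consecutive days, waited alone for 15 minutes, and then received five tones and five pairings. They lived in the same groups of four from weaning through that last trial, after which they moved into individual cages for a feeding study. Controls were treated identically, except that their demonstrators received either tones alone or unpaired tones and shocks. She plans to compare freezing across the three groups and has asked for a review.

Her comparison can go ahead as planned. Individual cages deserve a second look in this assay, because C57BL/6J observers housed alone from as little as a day before observation can acquire less fear during their own conditioning. Had her mice lived alone before or between sessions, a weak result might have understated what watching can do.

Her mice, however, stayed with familiar cagemates through the last trial. The move came after all the freezing had been recorded, so it cannot have affected the scores. The 15 minutes alone before conditioning is an ordinary part of the procedure.

She should calculate percent freezing as 100 times the seconds immobile divided by the seconds scored, leaving out the shock itself. Trials 1–6 measure socially acquired fear, because the sixth tone is scored before its shock arrives. Trials 7–10 measure direct acquisition. The difference from the tone-only controls gives the boost from observation, and the unpaired group shows how much of it could come from witnessing distress alone. She needs no housing correction or additional cohort.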